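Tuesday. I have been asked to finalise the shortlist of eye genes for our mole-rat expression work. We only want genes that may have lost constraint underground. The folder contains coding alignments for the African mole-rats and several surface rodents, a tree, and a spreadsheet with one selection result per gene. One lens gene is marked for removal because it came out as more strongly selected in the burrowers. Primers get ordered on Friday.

I can't strike it yet. That row fits one K to every mole-rat, and a single lineage could pull it above 1 while its equally subterranean cousins are relaxed. A tiny p-value wouldn't exclude that.

I'll divide the tree at well-supported deep splits, keeping several branches per group. Each group gets its own RELAX run, with the surface rodents specified as reference and the remaining mole-rats unlabelled. Then I'll adjust the p-values and compare directions. Any group with K significantly below 1 keeps the gene listed. Nonsignificant groups go down as unresolved.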